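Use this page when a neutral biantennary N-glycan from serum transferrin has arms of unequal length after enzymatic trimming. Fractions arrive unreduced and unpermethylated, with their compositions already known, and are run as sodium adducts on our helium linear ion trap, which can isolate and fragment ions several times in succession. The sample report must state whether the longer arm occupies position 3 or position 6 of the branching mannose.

1. Remove the core GlcNAc residues and the shorter arm to obtain a C ion carrying only the longer arm. This exposes the branching mannose to cross-ring cleavage.
2. Log which cut came last, because removing the 3-arm last roughly doubles the 90 Da loss relative to the 60 Da loss.
3. Fragment the ion and measure the 60, 90 and 120 Da losses. For a longer 6-arm, expect 5 : 3.5±1 : 1±0.5 with the core removed last, or 4 : 6±1 : 1±0.5 with the arm removed last. A single reference would make pure material appear mixed.
4. Report a longer 3-arm only when the 90 Da loss beats each other loss at least fivefold, since merely being tallest also fits 1→6.
5. Repeat from the intact glycan in the opposite order, because a longer 6-arm should switch patterns.
6. Flag a possible mixture when the 90 Da loss lies above its route's range but below fivefold dominance. Minor isomers can still hide within the tolerances.
7. Verify both patterns with a known glycan, as they have had little independent checking.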